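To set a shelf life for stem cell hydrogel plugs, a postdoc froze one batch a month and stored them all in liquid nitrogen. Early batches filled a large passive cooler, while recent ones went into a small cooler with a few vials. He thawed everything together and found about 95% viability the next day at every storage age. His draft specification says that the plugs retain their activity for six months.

These data do not yet support an activity claim. Day-old thawed cultures can look uniformly alive even when some are headed for weak secretion, arrested growth and late death. Storage age is also entangled with the cooler and its load. Nominally equivalent coolers can differ by a factor of about three in cooling time, so poorly frozen recent plugs could make old plugs look deceptively stable.

He should first recreate both arrangements with a probe in a dummy vial, logging about four runs each. The drop between −10 and −40 °C should occupy roughly 30 minutes. Any arrangement that runs much faster needs more insulation or mass and another measurement. A mismatch would not prove damage, but it would undermine comparisons across ages.

He should then build the storage series using one verified cooler, load, starting temperature and freezer position. Each thaw needs dead fraction, secreted VEGF and total cells (density multiplied by plug volume) at 24 and 96 hours, compared with that batch's unfrozen values. Shelf life extends only as far as viability stays stable, growth restarts and secretion meets the specification.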